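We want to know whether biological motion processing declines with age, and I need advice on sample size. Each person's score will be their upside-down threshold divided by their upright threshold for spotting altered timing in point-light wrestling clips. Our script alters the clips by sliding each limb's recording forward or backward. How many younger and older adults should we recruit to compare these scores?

Fix the stimulus before calculating power. Sliding entire limbs gives ratios near one even with normal perception, leaving almost no inversion cost for age to reduce.

Use three limbs per figure, draw three time offsets, and assign that same trio randomly to the three joints within every limb. Inversion should then roughly double thresholds in typical observers.

The supporting evidence is narrow, so pilot both schemes on your clips in both age groups. Then calculate recruitment from the spread of the within-limb ratios and the smallest age difference you care about.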